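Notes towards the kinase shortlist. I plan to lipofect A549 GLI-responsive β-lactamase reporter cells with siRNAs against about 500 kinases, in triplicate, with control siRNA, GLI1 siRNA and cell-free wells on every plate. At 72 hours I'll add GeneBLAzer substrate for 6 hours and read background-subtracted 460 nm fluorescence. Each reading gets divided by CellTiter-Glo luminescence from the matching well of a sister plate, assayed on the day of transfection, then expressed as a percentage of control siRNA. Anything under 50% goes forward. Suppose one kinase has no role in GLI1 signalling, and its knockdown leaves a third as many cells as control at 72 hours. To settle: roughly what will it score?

Let's write down what goes above and below the line. On top we have blue fluorescence at 72 hours, which is roughly reporter activity per cell multiplied by the number of cells then present. Underneath we have ATP from a sister plate on the day of transfection. We want cell number to cancel, but those measurements are three days apart. The sister plate was read before knockdown could affect growth or survival, so it only reflects how many cells were seeded.

Now we put in our kinase. Control wells have an activity per cell of 1, a final cell number of 1 and a starting luminescence of 1. Knockdown wells also have an activity of 1 and a starting luminescence of 1, but a final cell number of one third. The ratio is therefore one third. The cell-free wells remove background, and the GLI1 siRNA wells will still fall as expected, so neither flags the problem.

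Could the six-hour incubation compress the difference enough to save us? We would need the signal per cell to be at least 1.5 times control to reach 50%. Cleaved dye is retained inside cells, so even extensive conversion should leave total blue signal broadly tracking cell number. Crowding in control wells could shift the figure somewhat, but nothing here suggests an effect that large.

We should expect a score of about 33% of control, so this kinase will go forward as a false hit. To fix that, we should run CellTiter-Glo at the endpoint on an identically transfected sister plate, or read 530 nm as well and use the background-subtracted 460/530 ratio, which largely corrects for cell number within each well. Either should bring this kinase back near 100%, and the endpoint viability reading would also flag its growth effect.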